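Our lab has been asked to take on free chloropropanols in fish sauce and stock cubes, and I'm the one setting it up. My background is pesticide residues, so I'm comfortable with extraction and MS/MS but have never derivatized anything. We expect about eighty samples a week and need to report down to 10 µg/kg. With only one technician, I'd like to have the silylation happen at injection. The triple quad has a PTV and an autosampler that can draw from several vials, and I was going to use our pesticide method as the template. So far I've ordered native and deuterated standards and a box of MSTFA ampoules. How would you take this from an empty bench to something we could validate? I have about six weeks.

I'd give injection silylation two weeks to prove itself, and order heptafluorobutyrylimidazole (HFBI) now as the fallback. AOAC 2000.01 uses it for 3-MCPD, and batch derivatization adds only about an hour.

Start with extraction, since QuEChERS transfers poorly. Mix 2 g of sample with deuterated standards and brine, absorb onto diatomaceous earth, and elute with ethyl acetate, defatting cubes with hexane first. Dry over sodium sulfate and concentrate to 0.5 mL, never to dryness. Water and alcohols consume MSTFA. If dichloropropanols are included, check their losses during defatting and evaporation.

Layer 1 µL each of extract and MSTFA into a deactivated wool liner. MSTFA boils near 130 °C and can leave a hot liner before reacting, so ramp the PTV slowly, from 60 to 250 °C at 2 °C/s, with 120 seconds splitless. A cool start doesn't help on every system, so check it against constant 100 and 250 °C, using absolute areas because isotope ratios hide losses. Drop the pesticide method's solvent venting and analyte protectants. Use a 5% phenyl column starting at 50 °C, and optimize transitions on standards silylated in vials at 70 °C for 60 minutes.

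By the end of week two, spiked fish sauce should give clear qualifier ions at 10 µg/kg, RSDs below 15%, and concentrations matching vial derivatization. Otherwise, switch to HFBI at 70 °C for 20 minutes, using the official extraction. Partial conversion is acceptable if each analyte has its own deuterated standard and calibrators are injected the same way.

Spend week three testing forty-injection sequences for liner life and carryover. Then validate both matrices at 10, 20 and 100 µg/kg over three days, including blanks and a proficiency test material, leaving week six for repeats.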